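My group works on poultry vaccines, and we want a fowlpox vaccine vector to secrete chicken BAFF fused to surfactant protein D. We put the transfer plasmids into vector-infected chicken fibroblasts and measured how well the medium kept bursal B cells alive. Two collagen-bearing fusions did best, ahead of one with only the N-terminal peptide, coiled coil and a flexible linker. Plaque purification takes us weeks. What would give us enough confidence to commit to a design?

Most people would first repeat the transfections and then build the consistent winner. That makes the screen more precise, but cannot show how much protein a recombinant will secrete. Collagen-bearing fusions can lose their lead through poor expression from the genome, even when the cassette and cells are unchanged. Your runner-up is a weak backup because it could fail in the same way.

Purify two recombinants at once: your leader and the collagen-free linker design. Sequence and titre both, infect fibroblasts at equal multiplicity, and collect the medium at the same time. Titrate it beside any saved screening medium, recording the dilution that supports a fixed, submaximal level of B-cell survival. Check secretion on a reducing anti-BAFF blot, where a weak band points to a yield problem.

Commit to whichever virus repeatedly delivers more activity per millilitre and grows like the empty vector. The reversal is known only for one partner in vaccinia, so this comparison is how you learn whether it applies to fowlpox.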